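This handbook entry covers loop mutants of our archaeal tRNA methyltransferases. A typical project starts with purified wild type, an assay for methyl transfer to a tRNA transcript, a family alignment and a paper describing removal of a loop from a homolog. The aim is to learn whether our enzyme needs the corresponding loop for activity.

1. Mark RNA contacts near both endpoints on a substrate-bound structure, or suspect conserved arginines and lysines there. One lost hinge residue can explain an entire deletion's defect, even with normal binding.
2. Delete only the variable interior, because this tests the body alone.
3. Pair the published deletion with a version restoring only the suspect, to test rescue.
4. Change that residue to alanine in intact enzyme, to test it separately.
5. Titrate everything a thousandfold to compare equal conversion. An active interior deletion and add-back, with an impaired point mutant, implicate the hinge.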